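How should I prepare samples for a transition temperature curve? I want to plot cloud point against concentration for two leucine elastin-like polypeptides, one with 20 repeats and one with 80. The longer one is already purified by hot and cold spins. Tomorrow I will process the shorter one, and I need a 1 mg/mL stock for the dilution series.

Bath sonicate the resuspended 20-mer on ice before its cold spin, starting with half an hour, and keep its time above the transition temperature short. Even room temperature may be too warm.

Your 80-mer is a poor guide here. Short, hydrophobic chains can stay assembled well below their cloud point, particularly beyond about 0.4 mg/mL, so simply chilling and spinning could discard the stock your curve needs. Not every lab sees this. Spin a little first, compare pellet and supernatant by gel, and repeat sonication with extra cold buffer if needed.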